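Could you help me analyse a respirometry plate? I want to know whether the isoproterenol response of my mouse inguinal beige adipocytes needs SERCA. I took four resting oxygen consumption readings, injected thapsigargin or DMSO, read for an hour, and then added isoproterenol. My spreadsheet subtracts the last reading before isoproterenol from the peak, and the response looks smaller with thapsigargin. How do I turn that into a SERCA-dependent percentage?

First change the reading you subtract. Thapsigargin can lift resting respiration without altering the stimulated peak, which your spreadsheet would score as inhibition.

For each well, extract the rate before thapsigargin or DMSO (B), the rate just before isoproterenol (D), and the peak (P). Compare D − B between groups to see any lift. Then use group means to calculate 100 × [1 − (P − B)drug / (P − B)DMSO].

Dependence is plausible only if P − B falls and the cells remain healthy. If only P − D shrinks, the raised baseline explains your smaller response.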